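An average over unlike parts can understate a strong effect in one part and make it seem to belong weakly to all.

In one bodily illusion, a person watches their hand and a rubber hand being brushed together, and both feel like their own. A wrong-sided rubber hand weakens ownership but leaves the doubled touch largely intact. Averaging the two ratings can conceal the change.

Likewise, in cells lining blood vessels, the regulator DLC1 blocks activation of the signalling protein Rho at the bottom membrane. A whole-cell extract includes active Rho from everywhere else, so DLC1 appears to do nothing.

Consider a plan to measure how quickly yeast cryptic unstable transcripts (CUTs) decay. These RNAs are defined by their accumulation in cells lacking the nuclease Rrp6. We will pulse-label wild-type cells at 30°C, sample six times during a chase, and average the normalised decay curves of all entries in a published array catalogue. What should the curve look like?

One curve will stand for many transcripts whose likeness has been assumed. Any that persist will mask the disappearance of the rest, much as unchanged touch masks lost ownership, or Rho elsewhere masks local inhibition.

About a fifth of array entries are not confirmed by RNA-seq. They dominate the catalogue's apparent 3′ nucleosome depletion, probably because they are misclassified. We should therefore suspect a slow tail that makes CUTs seem too long-lived. It is not certain, since other nucleases may degrade these entries.

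Unlike questionnaire items, the parts here come without separate labels, so each entry must be retested before averaging. Obtain replicated, strand-specific RNA-seq from matched wild-type and rrp6Δ cultures, and normalise per ten million mapped reads. Compute (mutant + 1)/(wild type + 1) at each nucleotide, accepting sustained elevations of roughly twofold or more. Leave faint entries undecided. Plot decay for the full, confirmed and unconfirmed sets, and take the CUT decay rate from the confirmed set.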